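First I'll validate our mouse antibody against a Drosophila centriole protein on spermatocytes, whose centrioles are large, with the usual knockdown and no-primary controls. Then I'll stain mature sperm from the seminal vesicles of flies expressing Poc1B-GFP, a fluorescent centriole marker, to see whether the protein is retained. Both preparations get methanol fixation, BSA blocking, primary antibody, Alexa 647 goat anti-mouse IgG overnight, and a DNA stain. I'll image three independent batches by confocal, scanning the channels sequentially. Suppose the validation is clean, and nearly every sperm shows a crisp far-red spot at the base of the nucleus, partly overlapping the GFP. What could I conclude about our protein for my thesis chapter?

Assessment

A far-red spot beside the GFP is unlikely to be light leaking between channels. GFP is essentially unexcited near 640 nm, and you are scanning sequentially. Random antibody aggregates are no better an explanation. Even with one speck per hundred square micrometres, a target of one square micrometre would be hit in about 1% of sperm, whereas you would see it in nearly all.

Partial overlap is also unremarkable. A centriole is about 200 nm wide, and far-red confocal resolution is around 300 nm, so a real centriole protein slightly offset from Poc1B would look like this. So would antibody stuck to material immediately beside the centriole, however.

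That possibility matters because your controls were done in a different cell. Between spermatocyte and sperm, most cytoplasm is discarded, the nucleus compacts roughly two hundredfold, and the centriole is remodelled and anchored in a dense junction at its base. Spermatocytes lack that structure, so they cannot reveal whether it binds either antibody nonspecifically. A typical secondary concentration of a few micrograms per millilitre is around 20 nM, or ten billion molecules per microlitre, available overnight. Just a few dozen retained molecules, each carrying several dyes, can make a crisp spot. Because every sperm has the same anatomy, such binding would recur in nearly every cell and all three batches, exactly as true retention would.

For now, you could write that the staining produces a reproducible signal near the sperm centriole, but not that your protein is retained. I am sure these controls leave the question open, although the spot may well prove real. Add mature sperm without primary antibody, using identical overnight incubation and imaging settings, and stain sperm depleted of the protein, provided your knockdown males still make them. If the spot disappears in both, you can conclude retention. If it persists without primary, it cannot count as evidence for your protein.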